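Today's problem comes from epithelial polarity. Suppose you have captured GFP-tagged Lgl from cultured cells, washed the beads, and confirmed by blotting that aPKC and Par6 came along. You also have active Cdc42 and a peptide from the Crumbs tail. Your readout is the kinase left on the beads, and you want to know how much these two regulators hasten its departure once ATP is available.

Most people would add ATP, with or without regulators, straight to the beads, and that hides the effect. Washed complexes behave as mostly nucleotide-free, so ATP alone releases roughly four-fifths within minutes, skipping the slow ADP departure that the regulators appear to accelerate. Put that step back first. Preincubate with 10 µM ADP and 10 mM MgCl2, then add regulators and 100 µM ATP at 16 °C and compare early release rates with ATP alone. The empty pocket is inferred from kinetics, so check that preloading slows your ATP-only reaction.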